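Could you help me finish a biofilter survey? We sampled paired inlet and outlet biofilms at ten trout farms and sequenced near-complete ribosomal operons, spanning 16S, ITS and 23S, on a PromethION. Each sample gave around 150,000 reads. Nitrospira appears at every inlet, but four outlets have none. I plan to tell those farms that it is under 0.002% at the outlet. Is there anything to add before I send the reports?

Please take out the 0.002%. It holds only if outlet Nitrospira is recovered as well as the other bacteria. Operon amplicon profiles can show nothing for a genus that accounts for a tenth of the community, and depth cannot be trusted to overcome that. The inlets offer no assurance, since they may carry different strains.

First, and most importantly, run Nitrospira 16S qPCR and total bacterial qPCR on the four outlet extracts, using different primers from your sequencing pair. Include a known positive and extraction blanks. If Nitrospira clearly exceeds the blanks, sequencing missed it. Otherwise, report the validated qPCR detection limit divided by total 16S copies.

Second, classify the raw reads before any length cutoff, and look through unassigned sequences and related genera. This can reveal software losses, although it cannot rule out PCR failure.

Third, process a mock community containing relevant strains. Reports of these losses are inconsistent, and your setup needs its own check.

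If the reports must go today, write "not detected by sequencing, which can miss abundant organisms."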